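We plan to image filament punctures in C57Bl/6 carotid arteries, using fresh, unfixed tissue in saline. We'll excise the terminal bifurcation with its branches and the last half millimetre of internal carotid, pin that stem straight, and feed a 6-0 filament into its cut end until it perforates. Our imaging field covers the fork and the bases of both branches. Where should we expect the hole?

You needn't worry about fixative hardening the wall, since your tissue is unfixed.

The plan does resemble one that misleads people, in which a stiff probe is trusted to follow a vessel to a chosen landmark. A tip can instead run through the wall at an earlier curve. In intact C57Bl/6 mice, the filament usually exits the proximal intracranial carotid, probably because of the sharp bend there, so sampling in those animals must begin at the carotid canal.

That explanation requires a curve ahead of the target. Your filament enters beyond the bend and travels through a short stem pinned straight. The first place where the channel changes direction is the fork itself. Expect the hole there or at the base of a branch, and image the field that you have chosen.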